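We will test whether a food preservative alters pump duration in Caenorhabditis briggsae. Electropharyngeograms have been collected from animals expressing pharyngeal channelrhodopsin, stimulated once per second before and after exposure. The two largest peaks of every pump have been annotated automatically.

Our outcome will be t(r) − t(E), compared within animals. The annotated peaks, E and R, span only corpus activity and could miss extended terminal bulb contraction, as can happen when nemadipine-A lengthens paced pumps in wild-type C. elegans. A blinded analyst will therefore locate r, the small later spike with R's polarity, leaving it missing when uncertain. Reports from different labs are mixed and may not transfer to this species, so we will check grinder contraction times on video before declaring duration unchanged.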